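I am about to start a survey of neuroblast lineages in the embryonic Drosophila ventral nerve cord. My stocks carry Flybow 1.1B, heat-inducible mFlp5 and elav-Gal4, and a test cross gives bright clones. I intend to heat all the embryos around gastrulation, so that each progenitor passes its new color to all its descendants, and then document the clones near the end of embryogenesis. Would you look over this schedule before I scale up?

Your schedule needs a second, later cohort. It assumes that colors switch in the neuroectoderm, but they appear to switch in neuroblasts that have already delaminated. Heating only at gastrulation will leave you short of the late-delaminating lineages, roughly a fifth of the set.

Collect eggs for an hour at 25°C, and give each cohort a single shock, initially 28 minutes on sealed plates in a 37°C bath.

- Shock the early cohort at stages 5–8, hold it at 14.5°C for 16–18 hours, and rewarm it at 25°C for 5.5 hours.
- Shock the late cohort at stage 11, hold it at 14.5°C for 20 hours, and rewarm it for 2 hours.

Image live at stages 16–17, drawing early lineages from the early cohort. The switch often comes after a neuroblast's first division, so its oldest progeny may be absent. Identify clones by position and remaining axons, and check them against dye-labeled references.

These windows are workable but unproven as optima. Keep a tally, and shift the shock toward the delamination time of any lineage that stays rare.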